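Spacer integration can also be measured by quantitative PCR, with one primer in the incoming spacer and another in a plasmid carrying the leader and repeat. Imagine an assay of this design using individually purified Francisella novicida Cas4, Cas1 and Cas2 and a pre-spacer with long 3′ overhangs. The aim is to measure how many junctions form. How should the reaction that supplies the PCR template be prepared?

PCR can count only junctions that have formed. With hairpin targets, mixing these proteins at once yields no detectable integration, because Cas1 blocks Cas4 from shortening the overhangs, and letting Cas4 act first restores product. That is reason to check before trusting simultaneous mixing with a plasmid.

Treat the pre-spacer with 5 µM Cas4 alone for 30 minutes at 18 °C, then add Cas1, Cas2 and plasmid for 30 minutes at 30 °C. Sequence amplicons before claiming correct processing. Run a simultaneous reaction alongside, and keep the staged order unless mixing performs as well.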